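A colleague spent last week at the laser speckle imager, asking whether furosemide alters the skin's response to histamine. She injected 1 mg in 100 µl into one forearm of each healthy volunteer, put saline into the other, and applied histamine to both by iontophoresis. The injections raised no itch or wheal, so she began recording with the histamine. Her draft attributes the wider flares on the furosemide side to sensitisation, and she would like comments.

That conclusion is premature, because vessels can dilate without itch or wheal. On laser Doppler images, 100 µl of saline gives about 3 cm² of flare, and 1 mg furosemide roughly doubles it. This could explain her whole difference. She should image both injections without histamine, from before injection and at matching times, then subtract that drug-minus-saline difference from the one with histamine. Even the remainder needs caution, since overlapping flares need not add linearly. Findings differ between laboratories, so she should check these sizes on her speckle imager.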